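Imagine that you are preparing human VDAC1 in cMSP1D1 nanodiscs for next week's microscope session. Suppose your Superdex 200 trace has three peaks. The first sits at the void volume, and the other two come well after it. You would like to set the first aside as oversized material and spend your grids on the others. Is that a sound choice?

Recall where elution order misleads us: in counting channels within individual discs. Two-copy VDAC1 discs in cMSP1D1 run behind one-copy discs, close to the mostly one-copy discs that cMSP1D1ΔH5 makes. Those peaks need their barrels counted.

But look at where your first peak sits. It is in the void. Individual discs enter this resin whether they carry one barrel or two, so excluded material is much bigger, as aggregates are. The ordinary reading is right. Set that peak aside, and make separate grids from the two disc peaks.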